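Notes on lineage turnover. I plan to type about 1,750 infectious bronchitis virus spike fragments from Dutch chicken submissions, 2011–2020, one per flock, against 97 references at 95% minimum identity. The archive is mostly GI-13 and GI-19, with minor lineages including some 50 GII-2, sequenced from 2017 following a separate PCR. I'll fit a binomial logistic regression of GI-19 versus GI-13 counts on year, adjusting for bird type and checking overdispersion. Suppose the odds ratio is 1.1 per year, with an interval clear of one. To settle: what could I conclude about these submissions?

If this trend were false despite a well-behaved model, the likeliest hidden step would be a change in which samples were sequenced, and the obvious candidate is the GII-2 PCR added in 2017. Adding a lineage lowers the others' shares of the total, but GII-2 enters neither count in this regression, so the GI-19 to GI-13 odds are untouched. Bias would require the new assay to divert flocks selectively from one of those lineages. An odds ratio of 1.1 compounds to about 2.4-fold over nine years. Even if all 50 GII-2 flocks had been taken from a few hundred late GI-13 records, the odds would shift only roughly 1.2-fold, and that extreme is unlikely.

Typing at 95% identity also cannot separate live vaccines from their field relatives. This could matter considerably for explaining the trend, but it does not alter which lineage was detected.

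The supported conclusion is that, among typed submissions assigned to these two lineages, the odds of GI-19 rather than GI-13 rose by about 10% per year on average during 2011–2020, after adjustment for bird type. This is a real shift in the submissions, although it does not by itself establish national prevalence, greater viral fitness, or whether field spread or vaccine use drove it.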